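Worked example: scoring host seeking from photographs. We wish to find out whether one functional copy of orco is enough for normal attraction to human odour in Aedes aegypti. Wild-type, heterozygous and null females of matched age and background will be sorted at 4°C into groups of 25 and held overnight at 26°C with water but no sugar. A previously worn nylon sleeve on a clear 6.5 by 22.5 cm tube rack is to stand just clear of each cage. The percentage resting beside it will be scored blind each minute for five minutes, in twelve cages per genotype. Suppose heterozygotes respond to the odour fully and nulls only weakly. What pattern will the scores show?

Volatiles from the worn nylon drift through the cage mesh, and responsive females gather on the wall nearest the source. Each photograph records how many have settled there. Because the five photographs follow the same animals, we average them to give one score per cage, and twelve per genotype.

Might the sleeve and rack attract mosquitoes in their own right? They are unheated, the rack is clear, and every genotype faces the same arrangement. Nulls can still see, so any visual pull would contribute to all three scores. A material odour would have to rival worn fabric as an attractant to distort the comparison, which is unlikely for nylon and plastic.

Wild-type and heterozygous cages will therefore give high, overlapping scores, probably rising over the first few minutes as females settle. Null cages will score much lower, though above zero, since some females rest there by chance and a weak response remains. Heterozygotes matching wild type, with both well above the nulls, indicates that one functional copy of orco is enough for normal attraction in this assay.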